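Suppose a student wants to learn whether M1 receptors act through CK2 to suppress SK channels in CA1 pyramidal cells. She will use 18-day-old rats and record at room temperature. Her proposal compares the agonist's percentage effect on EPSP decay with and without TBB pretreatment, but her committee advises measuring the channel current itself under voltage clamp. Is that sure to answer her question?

For somatic channels, yes, this tests the question directly. It cannot decide the matter at synapses, and it has not been compared with measurements from spines.

To see why she needs it, write her original readout as R = decay in agonist / decay before agonist. Reading R near 1 as protection of SK channels assumes that decay still reports their inhibition. Yet CK2 inhibitors alone enlarge the denominator by some 20–40%, and TBB slows decay even when SK channels are already blocked. The ratio displays none of this. In TBB, R can approach 1 while the agonist still takes away about half the somatic SK current.

A tail current can instead be separated into two parts: I = SK current + apamin-resistant current. Measuring the second part lets her subtract it, giving the surviving SK fraction:

F = (I in agonist − I in apamin) / (I at baseline − I in apamin).

To obtain the terms, she should incubate slices for no less than an hour in vehicle, 10 μM TBB or 10 μM TMCB. She then records through patches perforated with 80 μg/ml gramicidin, using 1 μM TTX and 10 μM XE-991 to block sodium and Kv7 currents. A 100 ms pulse from −50 to +10 mV produces the tail on return to −50 mV. She measures it at baseline, with agonist and lastly with 100 nM apamin, then compares F among groups with confidence intervals. A CK2 requirement predicts that the inhibitors raise F toward 1.

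Because laboratories disagree about the slowing, she should also compare absolute pre-agonist decay against vehicle, matching voltage and EPSP size. An interval excluding a meaningful shift makes R usable, with any block confirmed by an unrelated inhibitor. Otherwise, a synaptic claim needs another way to suppress CK2 that passes this check. She should take the committee's advice and use F for the soma.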